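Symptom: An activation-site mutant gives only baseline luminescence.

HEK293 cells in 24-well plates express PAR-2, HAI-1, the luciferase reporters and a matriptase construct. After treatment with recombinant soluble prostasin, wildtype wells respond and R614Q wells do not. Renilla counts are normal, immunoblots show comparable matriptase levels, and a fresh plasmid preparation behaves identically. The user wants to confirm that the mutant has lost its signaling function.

Replace the added protein with 100 ng per well of cotransfected plasmid encoding full-length, catalytically active, membrane-anchored prostasin. Keep HAI-1 unchanged. R614Q should now signal about as well as wildtype, while S805A matriptase and S238A prostasin controls stay near baseline.

Soluble prostasin can fail to stimulate a functional zymogen, so healthy wildtype responses and matching blots do not establish that cleavage is required. Retest every negative activation-site mutant by coexpression. The evidence covers only R614Q, so use it as your positive control and get it working before judging others.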